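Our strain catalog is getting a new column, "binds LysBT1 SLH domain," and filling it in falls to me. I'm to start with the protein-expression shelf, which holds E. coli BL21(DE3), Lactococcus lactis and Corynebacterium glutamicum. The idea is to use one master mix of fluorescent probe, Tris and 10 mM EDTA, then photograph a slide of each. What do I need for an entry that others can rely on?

Each photograph will record the probe left on cells after a particular incubation, so a dark slide speaks only for that mix. With 10 mM EDTA, this domain fails to label BL21(DE3), although it labels untreated cells. The same goes for Geobacillus stearothermophilus. My very first entry would be wrong, and I can't assume the other two are unaffected. I'll make a second mix without EDTA and put every strain through both, at one exposure. I'll enter "no detectable binding" only if both slides are dark and the native host is bright.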